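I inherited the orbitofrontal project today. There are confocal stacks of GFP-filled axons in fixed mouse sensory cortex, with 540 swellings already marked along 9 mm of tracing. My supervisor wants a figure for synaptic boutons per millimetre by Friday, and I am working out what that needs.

That makes 60 varicosities per millimetre, but some may lack synapses, and GFP won't reveal synapses between them. Labs disagree on the proportions, so I can't borrow a factor. I should check these axons by electron microscopy, measuring the fraction of swellings that are synaptic (p) and the fraction of presynaptic sites detected optically (s), then calculate 60 × p / s. For Friday, I'll report raw density with a sensitivity range of 30–80, explicitly assuming p = 0.5–1 and s = 0.75–1. I won't presume the errors cancel.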